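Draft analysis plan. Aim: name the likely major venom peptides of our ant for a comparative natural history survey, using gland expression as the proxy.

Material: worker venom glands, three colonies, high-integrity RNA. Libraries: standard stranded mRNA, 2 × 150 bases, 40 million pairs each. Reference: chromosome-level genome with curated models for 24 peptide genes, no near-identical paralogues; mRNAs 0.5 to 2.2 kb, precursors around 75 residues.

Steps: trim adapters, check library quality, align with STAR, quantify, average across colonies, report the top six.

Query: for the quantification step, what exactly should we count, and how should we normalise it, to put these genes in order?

The usual answer is to count fragments over exons and convert to TPM. Since you are ranking genes within a sample, library scaling cannot change the order, but the length correction can, and your mRNAs differ more than fourfold.

Several worries look small. Without near-identical paralogues, ambiguous mapping should be rare. Intact RNA limits bias towards the 3′ end, transcripts of 0.5 kb should survive ordinary size selection, and depth is ample.

The lengths deserve more thought. A 75-residue precursor needs only about 230 coding bases, so nearly all the variation is untranslated sequence. A low TPM could mean few transcripts, but it could also mean that an abundant gene mostly uses an early polyadenylation site while its model records the longest form. Even a correctly curated model need not describe the dominant molecule. Dividing by 2.2 kb when most copies are 0.6 kb would understate that gene severalfold, enough to drop it from the top six. Raw whole-gene counts have the opposite fault, favouring messages that really are long.

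The coding region largely avoids both problems, because every message making the peptide contains it and it is similar in size across your genes. Its weakness is uneven coverage near transcript ends, which I expect to matter less, though it could swap close neighbours.

I would count uniquely mapped, correctly stranded read pairs overlapping each coding sequence, once per pair, retaining duplicates because very abundant short messages produce them naturally. Divide by coding length, scale to a common total across the 24 genes in each colony, and average those shares. As the one check, inspect coverage along the 24 models. If it is even throughout, ordinary TPM should broadly agree, whereas a steep drop after the stop codon would explain a disagreement. I am fairly confident this is the safer ranking, though I cannot tell whether your genes actually have shortened forms.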